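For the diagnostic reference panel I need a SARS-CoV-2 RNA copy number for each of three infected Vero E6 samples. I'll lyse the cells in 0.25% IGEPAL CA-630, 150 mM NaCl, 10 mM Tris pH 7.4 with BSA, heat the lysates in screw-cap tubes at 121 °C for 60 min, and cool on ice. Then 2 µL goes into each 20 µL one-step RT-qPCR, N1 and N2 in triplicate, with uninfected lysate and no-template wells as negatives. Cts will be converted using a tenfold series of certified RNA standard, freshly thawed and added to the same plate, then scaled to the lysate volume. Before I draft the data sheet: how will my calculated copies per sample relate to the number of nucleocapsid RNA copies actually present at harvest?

At harvest, the nucleocapsid sequence is present in both genomic and subgenomic RNAs, and N1 and N2 count both. Mild detergent releases most cytoplasmic RNA, although some may remain with debris, and any discarded medium takes its virions with it. Cellular RNases can also act before heating, since the buffer contains no specific inhibitor. These losses are probably modest with prompt, cold handling.

The hour at 121 °C is much more serious. RNA undergoes backbone cleavage at that temperature, accelerated by metal ions from the cells, and the buffer has no chelator. Screw caps retain the liquid but do not protect the RNA, and cooling repairs nothing. Amplicons of about 70 bases tolerate considerable fragmentation, but one break within the target prevents that molecule from being counted. Such prolonged heating is likely to break most targets, although infected cells contain so many that strong signals may remain.

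The certified standard bypasses this treatment, so its curve counts only the amplifiable survivors. Scaling to lysate volume carries the loss forward. Clean negatives, tight triplicates and agreement between N1 and N2 would not expose it, because both targets suffer similar damage.

The calculated copies will therefore substantially underestimate those present at harvest, possibly by orders of magnitude, with the actual factor requiring measurement. Harvest values should come from a parallel aliquot inactivated by a validated guanidinium method and extracted with a recovery control. Standard spiked into lysate before and after heating would estimate the loss only approximately. Otherwise, the data sheet should state amplifiable N1 and N2 copy equivalents after heat treatment.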